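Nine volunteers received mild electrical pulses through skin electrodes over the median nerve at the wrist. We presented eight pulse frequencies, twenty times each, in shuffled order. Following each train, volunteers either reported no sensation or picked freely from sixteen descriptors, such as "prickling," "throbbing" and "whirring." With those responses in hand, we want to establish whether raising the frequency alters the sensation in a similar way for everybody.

First and foremost, turn each volunteer's responses into distances between frequencies, and compare volunteers on those. The reason follows from how a feeling becomes a tick.

Suppose frequency f evokes a sensation x(f). Person i's vector of descriptor proportions is roughly

pᵢ(f) = bᵢ + Wᵢx(f),

where bᵢ holds baseline rates and Wᵢ translates sensations into that person's words. Removing baselines eliminates bᵢ but leaves Wᵢ. Two people who use entirely separate descriptors will then be uncorrelated, even with identical sensations.

Now take the distance within one person:

dᵢ(f,g) = ‖Wᵢ[x(f) − x(g)]‖.

This sums squared changes over all descriptors before taking a square root, so exchanging descriptors changes nothing. Provided people's words give roughly similar relative weight to each aspect of the sensation, their distances will be roughly proportional. Correlation detects exactly that.

To apply this, tabulate each volunteer's proportions from felt trials only. Center the columns without standardizing, run principal component analysis per person, and retain 95% of the variance. Since this is a rotation with little discarded, it hardly affects distances. Compute Euclidean distances between the frequencies' scores, scale each matrix by its maximum, and average any repeated matrices from one person. Take the 28 entries above the diagonal, because the shared zeros would inflate agreement. Average Pearson's r over all 36 volunteer pairs, and give the descriptor correlation too, as an index of common vocabulary.

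Jackknife volunteers for the confidence interval, and permute frequency labels on rows and columns together for the chance level. Estimate individual reliability as 2r/(1+r), using distances from random halves of the trials. Inspect the matrices, recalculating within clusters if one boundary dominates, and regress distances on frequency differences to explore whether a simple intensity gradient could explain them.

The result concerns relative similarity and cannot show that sensations are identical. Empirical support remains slight, and direct dissimilarity judgments would let you test it.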